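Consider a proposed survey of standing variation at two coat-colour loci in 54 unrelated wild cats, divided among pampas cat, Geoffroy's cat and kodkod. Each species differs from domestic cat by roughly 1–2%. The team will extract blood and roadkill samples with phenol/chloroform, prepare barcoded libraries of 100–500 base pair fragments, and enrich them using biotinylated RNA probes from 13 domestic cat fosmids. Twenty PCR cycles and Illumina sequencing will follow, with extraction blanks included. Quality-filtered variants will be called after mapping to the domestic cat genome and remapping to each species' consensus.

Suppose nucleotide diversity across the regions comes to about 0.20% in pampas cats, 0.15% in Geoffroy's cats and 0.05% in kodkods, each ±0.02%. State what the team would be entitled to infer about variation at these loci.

Domestic cat probes could understate diversity if they failed to capture divergent alleles. However, 1–2% divergence means only one or two mismatches per hundred bases, which long RNA probes readily tolerate. All three species are also similarly distant from domestic cat, and remapping to each consensus reduces reference bias. Capture and mapping therefore cannot plausibly account for a threefold to fourfold difference.

The estimates mean that two randomly chosen copies differ at about one site in 500 in pampas cats, one in 670 in Geoffroy's cats and one in 2,000 in kodkods. The kodkod's shortfall of 0.10–0.15 percentage points is large relative to the stated uncertainty, whereas the 0.05-point gap between the other two is less firmly resolved.

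The team may infer that all three species carry standing variation in these regions, and that kodkods have markedly less, about a quarter of the pampas cat's diversity and a third of the Geoffroy's cat's. Pampas cats appear the most variable, although their lead over Geoffroy's cats is modest.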